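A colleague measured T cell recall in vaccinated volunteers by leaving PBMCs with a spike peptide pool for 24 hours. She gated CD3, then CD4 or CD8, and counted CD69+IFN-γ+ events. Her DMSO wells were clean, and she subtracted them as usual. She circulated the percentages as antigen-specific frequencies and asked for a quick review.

These percentages are probably too high, particularly for CD8. During a day in culture, IFN-γ from peptide-specific cells activates MAIT, γδ and NK cells, which can become the main producers. They are CD69+ too, and clean DMSO wells offer no reassurance because the effect needs a peptide response. She should keep live CD3+ singlets, exclude TCRγδ+ cells and Vα7.2+CD161-high MAIT cells, and then gate CD4 and CD8, treating controls identically. If she did not stain those markers, she should repeat with roughly eight hours of stimulation.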